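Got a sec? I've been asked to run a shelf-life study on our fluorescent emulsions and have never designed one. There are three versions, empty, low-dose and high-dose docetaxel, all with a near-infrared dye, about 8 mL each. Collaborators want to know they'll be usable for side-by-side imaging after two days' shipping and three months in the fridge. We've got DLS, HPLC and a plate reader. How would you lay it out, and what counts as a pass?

I'd ship first and then refrigerate, mirroring real use, with pass limits agreed beforehand.

1. Split each version into 18 sealed, light-protected 0.3 mL aliquots, keeping the rest in reserve. Match the final container material and minimise headspace.
2. Test three at baseline. Put twelve through a real or simulated 48-hour shipment with a temperature logger, avoiding contact with frozen packs.
3. Test three on arrival and after one, two and three months at 2 to 8 °C. The last three are unshipped controls for month three.
4. Each time, record appearance, pH, size, PDI, docetaxel content and fluorescence. Confirm the reader covers your dye, and read diluted samples against fresh dye standards.

Reasonable limits are no separation or crystals, size within 10 to 15% of baseline, PDI below 0.25, pH within 0.5 units, and drug and fluorescence at 90 to 110% of baseline. For side-by-side imaging, the versions should also match in brightness within about 10%, or have stable ratios you can correct for. Compare them at equal dilution from baseline onwards, since some drugs dim a dye sharing their droplets even without spectral overlap, though docetaxel may not.

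Watch for crystallisation in the high dose. DLS and total drug assays can both miss it, so spin gently and assay the emulsion above any pellet. If it fails, assign the last passing time point as its shelf life and supply fresher batches.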